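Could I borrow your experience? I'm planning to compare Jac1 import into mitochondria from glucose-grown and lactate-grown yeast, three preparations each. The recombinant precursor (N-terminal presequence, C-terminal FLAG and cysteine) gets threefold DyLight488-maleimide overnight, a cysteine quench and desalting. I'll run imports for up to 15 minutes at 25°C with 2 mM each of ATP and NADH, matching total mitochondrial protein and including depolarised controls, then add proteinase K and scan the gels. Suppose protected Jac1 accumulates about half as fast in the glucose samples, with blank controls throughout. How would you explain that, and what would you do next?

Following Jac1 from tube to band, incomplete labelling or aggregation affects both groups equally if they share one batch, and quenched dye runs at the gel front. Precursor left outside is digested, as your blank depolarised lanes show. Once inside, Jac1 could be degraded or exposed to proteinase K by organelle rupture. Losing half selectively in 15 minutes seems unlikely, and a short chase plus protection of an endogenous matrix protein would check both.

The denominator matters more. Crude preparations from glucose-grown cells often contain proportionally more non-mitochondrial protein, so equal protein can mean fewer mitochondria. Purity would have to differ twofold to explain everything, but a partial contribution is plausible.

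My leading explanation is a real effect of glucose repression. With less respiratory chain, these mitochondria sustain a weaker potential on NADH, which slows presequence translocation, and they may also have less translocase. Your controls show that import needs a potential, but not that the potentials are equal. I'd report half the import rate per milligram of preparation, then measure potential in import buffer and blot for Tom40, Tim23, mtHsp70 and an ER marker. If the potential is lower, titrate lactate mitochondria down to it with CCCP and see whether their import falls to match.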